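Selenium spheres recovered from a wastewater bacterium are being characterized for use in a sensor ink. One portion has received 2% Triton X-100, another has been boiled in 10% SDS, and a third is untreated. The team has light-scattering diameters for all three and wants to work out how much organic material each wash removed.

Light scattering measures diffusion, which slows when particles cluster. Clustering depends on the remaining surface's properties, so diameter cannot count molecules removed. Thus Triton can remove less lipid-rich cap than boiling SDS yet aggregate particles more. SDS itself gives either little size change or stepwise growth, even within one strain, without a known explanation.

Two measurements are therefore needed. Assay bound lipid, protein and carbohydrate per dry mass, calculating removal as 1 − treated/untreated. Assess clustering through diameter, polydispersity and electron microscopy. Laboratories disagree, so check both on your isolate.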